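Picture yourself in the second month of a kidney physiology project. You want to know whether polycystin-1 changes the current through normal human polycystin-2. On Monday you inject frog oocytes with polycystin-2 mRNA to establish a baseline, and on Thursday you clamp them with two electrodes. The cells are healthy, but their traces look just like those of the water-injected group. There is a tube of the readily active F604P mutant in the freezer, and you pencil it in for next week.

Leave that tube where it is, because Thursday was too soon. Inject 90 ng of wild-type mRNA per oocyte and record on day 7, beside water-injected cells of equal age. A dose that shows nothing at days 3–5 can give measurable current by then. That timing comes from one laboratory, so check days 5 and 7 yourself.

Why bother waiting? Polycystin-1 with an immunoglobulin kappa signal peptide roughly doubles wild-type current, yet it lowers inward current through F604P. Your shortcut could hand you the answer backwards.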